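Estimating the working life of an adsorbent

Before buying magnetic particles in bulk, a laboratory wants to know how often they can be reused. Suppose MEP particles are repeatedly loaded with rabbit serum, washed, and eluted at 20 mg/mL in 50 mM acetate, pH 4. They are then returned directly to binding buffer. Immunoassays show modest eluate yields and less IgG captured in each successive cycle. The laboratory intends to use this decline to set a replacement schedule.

Dilute acetate is being used on a dense suspension, so apparent wear may be antibody that never came off. Such conditions can release less than a fifth, and lower pH may offer no improvement. Before estimating lifetime, repeat the cycles with two ten-minute elutions in 0.5 M acetate, pH 4, at 20 mg/mL. Each should remove roughly three quarters of the remaining antibody, at reduced purity, while thicker slurries release less. Because the evidence is inconsistent, compare eluted with bound IgG in every cycle. Consider wear only once carryover is accounted for.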